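Why stop short of full power? I've been reading about silencing inhibitory neurons with light in mouse cortex. Too much can leave the network lastingly unstable, possibly masking the function under study, so one starts dim and stops at the first clear effect. In general, forcing one component can damage the machinery around it.

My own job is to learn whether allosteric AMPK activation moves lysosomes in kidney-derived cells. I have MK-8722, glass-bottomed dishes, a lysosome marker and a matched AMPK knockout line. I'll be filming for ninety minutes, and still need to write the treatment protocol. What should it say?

Concentration is my brightness dial, and the energy supply is my surrounding machinery. But where excess light may hide an effect, excess MK-8722 adds a second route to it. At 2.5 µM in kidney-derived cells, roughly half the phosphorylation response at AMPK's Thr172 depends on AMP sensing. I could mistake stress-driven movement for allosteric control, and the knockout would remove both.

I'll climb from 0.1 towards 10 µM in separate dishes, for ninety minutes in imaging medium, with phenformin as a stressed comparison. The protocol will specify the first dose that strongly phosphorylates ACC and raptor while Thr172 stays near baseline. I expect about 1 µM or less, and will take rising Thr172 as my cue to step down.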